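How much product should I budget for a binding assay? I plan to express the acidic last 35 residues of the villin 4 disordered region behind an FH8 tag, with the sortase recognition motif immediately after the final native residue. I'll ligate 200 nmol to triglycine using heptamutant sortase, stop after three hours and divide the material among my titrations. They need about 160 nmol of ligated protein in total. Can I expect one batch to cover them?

Don't count on it. That junction ligates slowly even though the tail is disordered, probably because of the acidic residues beside the motif. Even with a 200-fold excess of triglycine, the reaction is unfinished at four hours. At three hours you would have a mixture, and treating it all as product would overstate the ligated protein in every titration.

Change the construct before you express it. One glycine between the tail and the motif gives over 90% conversion within four hours. A ten-residue spacer, made of two repeats of four glycines and a serine, gives complete conversion within 30 minutes. Those times apply to 50 µM substrate, 10 µM SrtA7M and 10 mM triglycine in 20 mM PIPES pH 6.8 and 50 mM NaCl at room temperature. If your recipe differs, measure conversion by intact mass at 30 minutes and four hours.

For binding work you will want nearly native sequence, so add the single glycine and allow the full four hours. Budget about 180 nmol before cleanup, and scale up to cover your purification losses.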